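Acetonitrile precipitation is meant to clear protein from serum so that small molecules can be measured. It can also weaken their signals, probably because those bound to protein are thrown out too. The extract then underreports the serum's contents.

Likewise, FALCON-Phase software separates a genome's parental copies, but keeps only stretches of the alternative copy that align to the main assembly. Genes in the clipped ends appear missing. The software silently loses a particular class of material, and the precipitation probably does too.

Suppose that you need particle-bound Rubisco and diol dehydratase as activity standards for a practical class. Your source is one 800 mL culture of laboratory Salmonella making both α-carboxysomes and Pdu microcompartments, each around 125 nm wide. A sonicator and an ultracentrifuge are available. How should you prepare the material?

Any isolation also keeps only what suits its conditions. Here either compartment could be lost, like the bound molecules or clipped ends, leaving you one standard short. Despite similar sizes and shared shell proteins, each type's usual purification yields only its own detectable activity. The cause is unknown, so use both protocols unchanged.

1. Halve the culture before lysis.
2. For carboxysomes, follow the sonication protocol, pelleting at 47,000 × g and finishing on 10–50% sucrose.
3. For Pdu compartments, follow the B-PER II and lysozyme protocol, pelleting at 20,000 × g.
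4. Assay both enzymes in both preparations before labelling the stocks.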